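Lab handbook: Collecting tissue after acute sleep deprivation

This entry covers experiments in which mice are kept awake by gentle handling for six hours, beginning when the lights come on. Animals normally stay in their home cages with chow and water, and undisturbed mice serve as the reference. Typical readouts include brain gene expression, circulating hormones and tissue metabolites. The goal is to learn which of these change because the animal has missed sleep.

1. Measure intake and weight in both groups before fixing the design. Allow for spillage, and compare each mouse's final weight with its own mean at collection time on two baseline days. Deprived mice can lose around 5% despite free chow, so hunger responses can pass for sleep effects. Intake ranges from unchanged to more than doubled between labs. The weight evidence is thin and comes from young C57BL/6J males, so check your own conditions.

2. If intake rises, match it or withhold food from both groups, because feeding itself shifts metabolic readouts. Keep weighing, since mice that eat extra can still run a deficit.

3. If weight falls, run three groups: undisturbed with chow, deprived with chow, and undisturbed without chow for the same six hours. Pair-feeding alone fails because equal intake need not mean equal energy balance. Use home cages with water, and collect at one circadian time without refeeding, as rebound eating alters samples.

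4. Pilot the fast and adjust it until the weight losses match. About five hours without food can already cost 5%.

5. Record sleep in the fasted mice, because hunger may keep them awake.

6. Estimate the food shortfall by fitting hourly baseline data to intake = a + b × minutes awake. Sum predicted minus observed intake across the deprivation. This is approximate because it does not measure expenditure.

7. Where weight falls, consider giving another deprived group palatable or supplemental food, alongside sleeping mice on that diet. Confirm that it prevents the loss, since supplementation and weight matching both still need validation.

8. Measure corticosterone, because fasting and deprivation both raise it and handling stress remains uncontrolled.

9. Compare deprived mice directly with each undisturbed group. The strongest sleep-loss candidates differ from both and persist with supplementation. Anything fasting reproduces may be metabolic.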